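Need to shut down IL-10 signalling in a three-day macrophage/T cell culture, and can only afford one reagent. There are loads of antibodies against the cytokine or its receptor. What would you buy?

I'd buy a blocking antibody against the IL-10 receptor alpha chain (CD210): clone 3F9 for human cells or 1B1.3A for mouse. Your cells can keep making IL-10 for all three days, and receptor blockade is less easily overwhelmed than cytokine neutralization. Choose a low-endotoxin, azide-free format, since macrophages respond to traces of LPS.

To use it:

1. Add 10 µg/mL to the cells 30 to 60 minutes before stimulation, so the receptors are covered before IL-10 appears.
2. Leave it in throughout. One dose normally lasts three days, but include it in any replacement medium.
3. Run untreated wells and, if you can borrow one, a matched isotype control (rat IgG2a for 3F9, rat IgG1 for 1B1.3A).
4. Confirm the block on spare macrophages stimulated overnight with 10 ng/mL LPS, where it should increase TNF. If it doesn't, check that they make IL-10 and try 20 to 30 µg/mL.

An antibody against the cytokine is the better choice if you need to stain the receptor, or a reasonable one if it's much cheaper. Use JES3-9D7 for human or JES5-2A5 for mouse, also at 10 µg/mL, bearing in mind that these can interfere with IL-10 ELISAs. Titrate in your own culture before economizing with a lower datasheet dose, since IL-10 secreted beside responding cells may be harder to neutralize than IL-10 premixed with antibody. Avoid antibodies against the receptor's beta chain, which is shared with IL-22 and lambda interferons.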